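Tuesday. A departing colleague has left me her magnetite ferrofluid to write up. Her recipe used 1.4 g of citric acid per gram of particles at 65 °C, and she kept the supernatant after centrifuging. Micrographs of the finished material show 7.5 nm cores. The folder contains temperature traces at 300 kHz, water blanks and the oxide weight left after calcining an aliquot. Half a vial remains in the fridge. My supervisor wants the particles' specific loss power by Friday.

The quick route is to divide watts by the calcined weight, but that residue includes everything the warm acid etched off the cores. Complexes and ultrasmall fragments hardly heat, so I could come out low by about a factor of two.

I need the vial's magnetic mass instead. I will book the magnetometer, freeze a sealed, measured volume V at 250 K and scan to 5 T. With water and holder subtracted, the high-field line's zero-field intercept gives the spontaneous moment m₀. Then c = m₀/(σV), in mg/mL if I enter SI values. For cores this small I will take σ as 50 A·m²/kg, since the bulk figure would exaggerate their performance.

Her traces, corrected for blanks and losses, give P = heat capacity × dT/dt. I divide that by the grams of magnetic oxide heated, c × sample volume.

The calcination still earns its place, because c over the residue concentration approximates the magnetic fraction F. A citrate-free control should give roughly one. Friday's figure goes out with F, σ and its uncertainty, and both field settings.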